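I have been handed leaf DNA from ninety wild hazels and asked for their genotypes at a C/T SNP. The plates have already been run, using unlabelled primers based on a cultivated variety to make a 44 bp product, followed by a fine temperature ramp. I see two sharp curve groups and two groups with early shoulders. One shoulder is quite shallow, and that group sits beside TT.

Two heterozygote shapes make me distrust this assay. A mismatch under a primer, even at its 5' end, could delay the C chromosome and make CT resemble TT, so choosing the nearest group is unsafe. I will repeat the shallow samples and hold their calls. If the shape persists, I will sequence about 500 bp with outside primers from one tree of each shouldered group and a homozygote. Evidence for 5' effects is slim, so I need those reads. If either primer site varies, I will replace the assay.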